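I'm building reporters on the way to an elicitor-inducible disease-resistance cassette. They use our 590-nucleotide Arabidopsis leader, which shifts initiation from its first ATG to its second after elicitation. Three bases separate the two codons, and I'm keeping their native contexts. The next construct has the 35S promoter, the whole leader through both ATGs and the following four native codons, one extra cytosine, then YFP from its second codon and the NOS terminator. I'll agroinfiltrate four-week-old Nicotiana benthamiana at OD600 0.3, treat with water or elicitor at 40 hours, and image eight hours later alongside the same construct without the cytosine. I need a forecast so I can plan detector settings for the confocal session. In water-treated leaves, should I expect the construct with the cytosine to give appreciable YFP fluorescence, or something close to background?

With three bases between them, your two ATGs start six nucleotides apart and share a reading frame. The four native codons preserve that frame, so without the cytosine, either start gives a YFP fusion. Adding the cytosine puts YFP out of frame with both. Shifting initiation from one to the other therefore cannot restore fluorescence, and a bright leaf would need some other route into the YFP frame.

Ribosomes that scan past both ATGs are one candidate, but you have removed YFP's own start codon. Its internal methionines lie too far in to yield a fluorescent barrel. Its second codon is usually GTG, which can initiate, but only weakly, especially behind two ATGs. The cytosine cannot itself create an ATG, and ribosomal frameshifting is normally rare without a slippery sequence. Agrobacterium can express some 35S constructs, but it too would need a usable start in the right frame, along with a ribosome binding site.

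That leaves the assumption that the native sequence supplies no other start. A 590-nucleotide leader will contain near-cognate codons such as CTG or ACG, which scanning ribosomes meet before either ATG. To matter, though, one would need a favourable context, the new YFP frame and no intervening stop. Nothing you describe points to that combination, so it is a small risk, which you can check in minutes by reading the YFP frame backwards from the junction to the first stop codon.

Expect the cytosine construct to be close to background in water-treated leaves, and very likely after elicitation too. I am about 90% confident of the water forecast. The construct without the cytosine should fluoresce under both treatments, which means this pair gives you a reporter and a frameshift negative control, but will not distinguish the two ATGs. Set the detector just below saturation on the brightest leaves without the cytosine and hold those settings throughout. Include a patch infiltrated with Agrobacterium lacking YFP, so that infiltration autofluorescence is not mistaken for weak expression.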